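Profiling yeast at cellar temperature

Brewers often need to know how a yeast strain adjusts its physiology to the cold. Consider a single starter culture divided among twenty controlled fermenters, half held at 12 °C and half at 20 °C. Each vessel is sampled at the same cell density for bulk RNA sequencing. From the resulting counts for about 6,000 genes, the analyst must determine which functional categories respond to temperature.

Clonal cultures often have low dispersion, which makes signal-to-noise ratios increase with transcript abundance. Sample-permuting GSEA then flags categories containing merely a few abundant, changed genes, because relabeled data lack their extreme ratios. Generous replication is no cure.

The analyst should estimate dispersion with edgeR and inspect boxplots of the ratios, grouped by mean count in thousands of genes. Continued broadening above a few tens of reads calls for unweighted, preranked GSEA of all expressed genes, with gene-set permutation. Because this neglects gene correlation, central conclusions need corroboration from camera.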